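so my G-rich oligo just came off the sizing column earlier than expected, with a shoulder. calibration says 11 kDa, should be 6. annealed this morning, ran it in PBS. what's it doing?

My best bet is a quadruplex dimer, with the shoulder being monomer if it trails or larger assemblies if it leads.

- To test for multimers, heat 2 to 5 µM to 95°C for five minutes, snap cool and reinject. A larger late peak supports this, and dilute annealing is your fix.
- It could be partly unfolded, since PBS has only about 4 mM potassium and extended strands elute early. Anneal and run in buffer with 100 mM KCl, checking folding by CD.
- Protein standards can overestimate DNA mass, so compare with a known monomeric quadruplex of similar length.

SEC-MALS will settle the mass if doubt remains. For a stubborn stacked dimer, adding two thymines at each end often helps, though it can alter the fold.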